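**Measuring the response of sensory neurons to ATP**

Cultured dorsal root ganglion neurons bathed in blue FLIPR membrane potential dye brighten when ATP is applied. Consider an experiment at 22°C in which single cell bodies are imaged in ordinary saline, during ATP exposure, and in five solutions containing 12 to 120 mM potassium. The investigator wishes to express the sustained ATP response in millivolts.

The potassium solutions provide a voltage scale only insofar as their effects are known. The Goldman-Hodgkin-Katz equation appears rigorous, but permeabilities taken from other cells may understate the voltage range, even while predicting a believable resting potential.

Where K⁺ dominates, the simpler Nernst relation can match voltage clamp to about 10%. Divide each background-corrected plateau, F, by baseline fluorescence, F0. Plot ln(F/F0) against ln(K/Kr), where Kr is baseline potassium, and fit concentrations above 10 mM with an unconstrained intercept. Provided the points are linear, the negative of the gradient is the dye's apparent charge, z. The ATP response follows from ΔV = (25.4 mV/|z|) × ln(F/F0).

A straight line does not establish K⁺ dominance, which can fail even in HEK cells. The essential safeguard is that z should lie near −0.7, so that doubled brightness represents some 25–30 mV. Magnitudes of 1 or greater point to underestimated responses. Magnitudes far below 0.6 may reflect weaker depolarisation than Nernst predicts, with responses overstated by a factor of two or more. Such calibrations require electrical confirmation before use. Direct validation in neurons is thin, and imaging a voltage-clamped cell remains the strongest check.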